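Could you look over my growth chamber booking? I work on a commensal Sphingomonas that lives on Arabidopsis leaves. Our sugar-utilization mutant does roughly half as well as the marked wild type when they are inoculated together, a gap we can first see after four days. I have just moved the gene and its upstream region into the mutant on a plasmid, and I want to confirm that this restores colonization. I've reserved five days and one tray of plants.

Book more time and sow more plants, because one early harvest could make a working construct look useless. A plasmid may restore competitiveness only well after bacterial numbers stop rising. This is known from limited work on Pseudomonas in bean, where the wait is about a fortnight, so your system needs its own calendar.

1. Plot wild-type abundance over time. Choose a growth-phase date, an early-plateau date and a late-plateau date, and declare the third your primary readout before inoculating.
2. Mix wild type equally with each of three strains: the mutant, the mutant with your construct, and the mutant with empty vector. Allow at least three plants per mixture per date, in three independent runs.
3. At each harvest, check plasmid retention and calculate log[(output test/wild type) ÷ (input test/wild type)], with confidence intervals.
4. Call it rescue when the construct scores significantly above the mutant. Rescue is partial if the score stays below zero, and plausibly complete if a narrow interval includes zero.

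Should the mutant catch up unaided, late samples cannot demonstrate rescue. In that case, judge the construct while the gap still exists.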